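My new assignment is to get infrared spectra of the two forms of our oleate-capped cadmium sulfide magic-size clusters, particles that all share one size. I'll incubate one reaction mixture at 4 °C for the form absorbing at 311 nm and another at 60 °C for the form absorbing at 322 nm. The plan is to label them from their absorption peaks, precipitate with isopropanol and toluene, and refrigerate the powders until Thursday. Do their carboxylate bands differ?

An absorption spectrum identifies these clusters only at the moment I take it. Isopropanol and toluene purification sometimes turns part of an oleate-capped CdS batch into ordinary quantum dots. Temperature switches the two forms too: in toluene or cyclohexane, 311 becomes 322 nm near 45 °C and returns at 15 °C. Powders also switch, so by Thursday both vials could hold the same form.

Labs don't all see the same behavior, so I need to test our batches. I'll record spectra before purification and immediately after redispersing a little dried powder. I want an unmoved peak about 10 nm wide. New absorption beyond both peaks would suggest dots. In that case I'll first try faster drying, or else synthesize with phenylacetic acid in place of oleic acid, and recheck. That substitution would change the carboxylate I'm studying.

Next I'll rehearse the refrigeration and measurement with spare powder. If the 311-to-322 nm ratio drifts, I'll try a shorter wait, exclude moisture and alcohol, and retest. I'll compare infrared bands only for powders whose absorption still matches afterward.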